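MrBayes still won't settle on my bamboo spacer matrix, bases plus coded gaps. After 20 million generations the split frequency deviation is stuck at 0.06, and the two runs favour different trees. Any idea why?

Most likely the coded gaps support competing trees, trapping each run on a different peak. Bamboo spacers have few informative substitutions, so recurrent indels in repeats can dominate.

Run the bases alone for a few million generations. If they converge, restore only unambiguous indels, each coded once, omitting homopolymer and microsatellite gaps. Use a separate restriction partition with coding=variable and ratepr=variable. Otherwise, find the disputed splits in the .tstat file and inspect those taxa for misalignment or small hairpin inversions, masking any you find.

Poor mixing is the other candidate. If adjacent chains swap less than about 10% of the time, lower temp to 0.05 and try four runs of eight chains, aiming for a deviation below 0.01. If both trees persist, report those nodes as unresolved, since more generations alone rarely help.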